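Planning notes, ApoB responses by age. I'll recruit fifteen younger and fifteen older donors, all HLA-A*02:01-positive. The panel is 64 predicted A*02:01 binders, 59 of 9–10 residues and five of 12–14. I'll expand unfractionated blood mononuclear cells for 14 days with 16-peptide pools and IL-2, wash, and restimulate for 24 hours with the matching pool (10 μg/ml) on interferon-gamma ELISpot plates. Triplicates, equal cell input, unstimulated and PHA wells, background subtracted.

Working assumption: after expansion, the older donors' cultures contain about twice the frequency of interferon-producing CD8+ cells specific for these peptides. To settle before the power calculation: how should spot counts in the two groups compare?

An ELISpot won't tell me which cells made the spots, so I need to consider CD4+ cells in these unfractionated cultures. If they contributed equally in both groups, and matched the younger donors' CD8+ signal, a twofold difference would shrink to 1.5-fold. But 59 of my 64 peptides are 9–10 residues long and selected for A*02:01. Such peptides generally stimulate poorly through class II because they lack the flanking residues that stabilise binding. The five longer ones could recruit CD4+ cells in some donors, but are unlikely to rival the rest of the panel across the cohort. CD4 depletion of a few strongly responding cultures would check the attribution.

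I also consider saturation, since expanded cultures can produce merging spots that compress differences. That would matter at roughly several hundred spots per well, and choosing a suitable cell input handles it. Age differences in expansion are already included in my assumption, which concerns frequencies after culture.

With equal input and countable wells, I expect the older group to give about twice the background-subtracted spot count of the younger group. I'll base the power calculation on that ratio, a difference of about 0.69 on the natural log scale, using between-donor variability and fifteen donors per group.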